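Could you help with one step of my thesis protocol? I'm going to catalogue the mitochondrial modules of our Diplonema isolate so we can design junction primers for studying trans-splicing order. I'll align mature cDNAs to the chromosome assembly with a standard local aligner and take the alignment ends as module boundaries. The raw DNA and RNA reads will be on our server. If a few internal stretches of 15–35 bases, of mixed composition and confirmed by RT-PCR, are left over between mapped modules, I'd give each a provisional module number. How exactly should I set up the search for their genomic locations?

The search depends on whether these leftovers are really separate modules. A local aligner stops where similarity stops, which is a module boundary only if the RNA still matches its template. RT-PCR confirmation makes a cDNA assembly artefact unlikely, and mixed composition argues against the U tracts that Diplonema appends to some modules. A chromosome missing from the assembly is possible, but the raw DNA reads can cover that.

Then there is substitution editing. Diplonema mitochondria have tight clusters of C-to-U and A-to-I changes, read in cDNA as C-to-T and A-to-G. If a cluster sits at the end of a module, the aligner could clip it, leaving a short, mixed, perfectly real stretch that matches nowhere. Its template would lie immediately beside the mapped part of that module. Numbering it would invent a trans-splicing junction, and primers there would report editing status as though it were splicing order. Tiny modules remain possible, but I suspect edited ends explain at least some leftovers.

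Shorter seeds alone would not solve this, because dense mismatches would still ruin the score. Collapsing A with G and C with T would, although a 15-base query in a two-letter alphabet will hit by chance across an assembly. Position has to supply the specificity.

So I would search the neighbours first. Orient both flanking modules in the transcript's sense, and extract about 100 genomic bases beyond the upstream alignment's end and before the downstream alignment's start. Align each entire leftover contiguously with those ends, allowing it to split between them, accepting genomic A to cDNA G and genomic C to cDNA T without penalty, and permitting extra Ts at the junction. Confirm candidate edits in the raw DNA and RNA reads, then extend the existing module. Search only the unexplained remainder against both strands of the assembly and DNA reads, and assign a new number only when it has a separate, supported locus.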